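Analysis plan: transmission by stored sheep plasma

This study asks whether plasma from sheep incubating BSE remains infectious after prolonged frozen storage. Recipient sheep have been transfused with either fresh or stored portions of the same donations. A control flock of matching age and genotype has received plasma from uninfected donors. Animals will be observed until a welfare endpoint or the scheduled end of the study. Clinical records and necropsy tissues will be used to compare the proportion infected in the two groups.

Case finding will include spinal cord histology in every sheep, including controls and clinically normal survivors. In mice, intravenous plasma can produce prion protein (PrP) deposits restricted to the cord, or transmissible disease with no detectable abnormal PrP. If sheep behave similarly, brain and spleen testing could mistake a changed presentation for lost infectivity. That extension to sheep is uncertain, and comparison with the control flock will test it.

Staff will document limb and tail weakness before necropsy. They will collect brain including brainstem, spleen, and the complete cord with dorsal roots. Half of each brain and spleen will be fixed and half frozen. Fixation of cervical, thoracic and lumbar cord takes priority, because segmental disease can escape blotting. Only short intervening lengths will be frozen.

Frozen brain and spleen will undergo proteinase K western blotting. All fixed tissues will undergo PrP immunohistochemistry, with antibody and pretreatment validated on positive and aged negative sheep cord. A pathologist unaware of allocation will score spongiform change and neuronal vacuolation on haematoxylin and eosin sections for each brain region and cord level. Control scores will define the thresholds.

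Each sheep will receive one classification:

- It is infected if protease-resistant PrP or specific deposits occur anywhere. Cord-only and subclinical cases will be tabulated separately.
- It is suspected if it has unexplained neurological signs or above-threshold lesions without abnormal PrP.
- It has no infection detected if signs, lesions and abnormal PrP are all absent.
- It is indeterminate if otherwise negative but lacking cord histology.

Suspected cases will be investigated for injury, listeriosis and other causes, with bioassay where needed. Negative PMCA or RT-QuIC will not alter their status.

We will estimate 1 − (stored attack rate/fresh attack rate), with 95% confidence intervals, using blot-positive, all infected, and infected plus suspected animals. A reduction that fades under broader definitions will be reported as possible atypical transmission.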